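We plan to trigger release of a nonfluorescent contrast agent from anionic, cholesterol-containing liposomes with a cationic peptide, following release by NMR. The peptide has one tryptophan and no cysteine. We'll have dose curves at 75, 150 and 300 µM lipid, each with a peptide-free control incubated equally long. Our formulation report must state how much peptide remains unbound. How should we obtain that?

Most people would ask about spontaneous release, but your peptide-free controls account for that.

The harder issue is that your data describe what an agent does, while the report concerns where it resides. Deducing location from action can fold the later stages of that action into the supposed binding constant.

Your contrast agent leaves irreversibly, much as dye does from model vesicles. There, plotting equally effective doses against lipid can give straight lines yet partition coefficients severalfold above tryptophan values, possibly because release also involves insertion and defect formation. The evidence is slim and your liposomes differ, so it is only a suspicion that this approach would understate your unbound peptide. Comparing it with spectra would tell you.

Regard any release-derived coefficient as apparent, and measure the free peptide optically. Incubate cargo-free liposomes with the same buffer, temperature and timing, excite at 280 nm, and subtract liposome blanks. Confirm that binding shifts the emission, since the method depends on it. Then decompose each spectrum into two log-normal bands, fixing one's position and width from a known peptide solution. Multiply that solution's concentration by the sample-to-reference amplitude ratio for this band to get unbound peptide. Repeat across your doses at all three lipid levels, as partitioning may not follow a steady trend with either.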